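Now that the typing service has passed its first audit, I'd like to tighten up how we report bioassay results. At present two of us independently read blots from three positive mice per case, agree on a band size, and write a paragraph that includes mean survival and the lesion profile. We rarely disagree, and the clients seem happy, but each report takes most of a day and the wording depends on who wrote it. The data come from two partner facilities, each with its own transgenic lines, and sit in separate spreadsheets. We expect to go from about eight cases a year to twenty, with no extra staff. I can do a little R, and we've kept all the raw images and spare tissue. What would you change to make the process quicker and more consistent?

I would move to one table with a row per mouse and generate each report from an R template. I would also spend some of the time saved on typing every positive mouse. Three can miss a mixed result: if two of ten have a different pattern, you will miss both nearly half the time, however well your readers agree.

Give both facilities the same submission sheet, covering case, mouse ID, line, passage, inoculation and death dates, reason for death, test results and lesion scores. Add band size, glycoform proportions, N-terminal to core antibody ratio and image filename yourselves. Import the sheets with readxl and have the script flag duplicates, missing values and impossible dates.

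A parameterised Quarto or R Markdown document can then produce a Word report with attack rate, individual survival times, the lesion profile and the number of mice showing each pattern. Compare results only with references in the same line and facility, even where lines share a PrP sequence, and list intercurrent deaths separately. Use agreed wording for BSE-like, scrapie-like, mixed and inconclusive results, leaving a short space for judgement.

Avoid assigning that wording from band size alone, since goat BSE can give some 21 kDa brains and scrapie can give 19 kDa, depending on the line. Where one homogenate goes into ovine ARQ, ovine VRQ and bovine PrP mice, flag it as BSE-like if attack rate and survival show poorest transmission in VRQ. Check this rule against your references, as low titre can distort it, and exclude BSE only when transmission and blots both support scrapie.

For blots, run 19 and 21 kDa controls on every gel and classify against those, which is more reproducible than agreeing an absolute size. Measure unsaturated raw images with fixed settings in your imager software or Fiji. Since you rarely disagree, one reader could make the calls, with the second checking anything BSE-like, mixed or borderline and signing off the report.

Start with the template, as it will save the most time, and test it on about eight old cases, including the awkward ones. Use spare tissue to type their remaining positive mice in batches, which will show whether sampling three has missed anything. If full typing proves too much, prioritise survival outliers and unusual pathology, and state how many were typed. Put the changes through document control before going live, and archive the script version and input data with each report.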